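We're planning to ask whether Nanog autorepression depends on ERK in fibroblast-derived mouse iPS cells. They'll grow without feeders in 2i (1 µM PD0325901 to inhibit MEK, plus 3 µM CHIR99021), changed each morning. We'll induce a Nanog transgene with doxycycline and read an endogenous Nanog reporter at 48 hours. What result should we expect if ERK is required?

Your prediction hangs on whether the condition you call off really is off. Weakened activities can still move a sensitive readout. Bacterial geneticists meet this with CRISPR interference guides aimed at the supposedly ineffective DNA strand: their mild repression of ribosomal genes can still raise antibiotic tolerance.

For you, the remnant would be ERK, so you might see repression even if ERK is required, and wrongly rule it out. In mouse embryonic stem cells, CHIR can let phosphorylated ERK recover from around 8 hours after feeding. Autorepression then persists in 2i although it disappears with PD alone. The evidence across labs is mixed, and I'd treat it as a suspicion for your cells.

Adapt some cultures to 1 µM PD alone in serum/LIF for two passages, and make those your main test, with matched uninduced wells. Blot phosphorylated and total ERK in both media throughout the 48 hours, including just before feeding. If ERK is required, repression should disappear wherever suppression lasts.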